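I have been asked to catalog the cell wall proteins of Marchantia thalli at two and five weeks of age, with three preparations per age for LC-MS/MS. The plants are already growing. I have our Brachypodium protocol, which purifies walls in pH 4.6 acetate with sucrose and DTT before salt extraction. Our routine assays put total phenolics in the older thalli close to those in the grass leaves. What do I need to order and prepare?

The essential purchase is tris(2-carboxyethyl)phosphine (TCEP), and it must be in the buffer before I break any tissue. With DTT alone, mature thalli can give nearly black extracts. Oxidized phenolics attach to proteins and hinder identification, and gel filtration will not remove the color.

The phenolics assay cannot reassure me, since the likely culprits are wall-retained phenolics and abundant oxidizing enzymes. Acid probably handicaps DTT too. Its reactive fraction is 1/(1 + 10^(pKa − pH)), roughly 1 in 40,000 here with a pKa of 9.2. TCEP still works in acid.

My bench sequence will be as follows.

1. I will prepare 5 mM sodium acetate with 0.4 M sucrose and polyvinylpolypyrrolidone (PVPP), starting at 1%.
2. At the last moment, I will add 10 mM TCEP, 20 mM DTT and protease inhibitors. TCEP hydrochloride overwhelms this buffer, so I must restore pH 4.6.
3. I will blend washed tips in plenty of buffer for 30 seconds at 4°C and spin at 30,000 g for 15 minutes, repeating with acetate containing 0.6 M and then 1 M sucrose.
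4. I will rinse the walls thoroughly with acetate on 25 µm mesh, grind them in liquid nitrogen and freeze-dry them.
5. I will extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate, then pool and desalt.

Older thalli yield only about a quarter as much protein per gram, so I will budget 35–40 g per mature preparation and 4 g per young one.

Support for TCEP amounts to paler extracts and successful proteomics in one species, with no measured yield benefit. I will therefore try my oldest plants first, looking for light brown extracts, distinct and reproducible SDS-PAGE bands, and about 30–45% predicted wall proteins. My catalog will miss covalently bound proteins.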